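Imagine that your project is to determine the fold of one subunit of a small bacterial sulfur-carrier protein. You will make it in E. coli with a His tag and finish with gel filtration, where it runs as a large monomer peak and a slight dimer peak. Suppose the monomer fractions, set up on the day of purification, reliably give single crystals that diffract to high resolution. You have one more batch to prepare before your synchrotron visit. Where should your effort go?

Repeat the monomer preparation and the crystallization condition that already work. That is where this batch will do the most good.

You may remember that small peaks sometimes matter a great deal. A bacterial protein has been described whose crystals come only from its initially minor dimer, and which apparently gains dimer in the fridge while becoming harder to crystallize. So when you do not yet know which species gives crystals, you separate the peaks and screen each one promptly.

But look at what you have here. The main peak gives well-diffracting crystals reproducibly, and your question concerns the fold of a single subunit. Screening the dimer would mean searching for something you already possess, and you have no reason to try making more of it.

So pool the central monomer fractions, bring them to your usual concentration and set replicate drops that day, just as before. Cryoprotect the best crystals and cool them in liquid nitrogen. Take those monomer crystals to the synchrotron and solve the fold.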